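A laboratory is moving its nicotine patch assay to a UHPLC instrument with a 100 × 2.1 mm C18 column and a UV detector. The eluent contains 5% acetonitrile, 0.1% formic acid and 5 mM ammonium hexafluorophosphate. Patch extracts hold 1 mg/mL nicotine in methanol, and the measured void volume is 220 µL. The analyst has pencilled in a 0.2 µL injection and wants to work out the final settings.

The customary calculation gives 0.2/220, or 0.09% of the void volume, which looks harmless. However, it ignores what produces retention.

Protonated nicotine barely sticks to C18 without a chaotropic anion. Its retention factor, k = (tR − t0)/t0, follows roughly k = a + b ln C at salt concentration C. Hence dk/dC = b/C, and a small local salt deficit matters four times more at 5 mM than at 20 mM.

Now consider the plug. It carries strong solvent, no hexafluorophosphate and (1 g/L)/(162 g/mol) ≈ 6 mM of a base that accepts two protons. Its counterion demand can therefore rival the supply. This is one plausible, unproven explanation for why tiny methanolic injections can give distorted, changing peaks.

It follows that you should raise the salt to about 20 mM and prepare extracts in mobile phase where possible. Failing both, inject less. Scaling 0.5 µL from a 150 × 4.6 mm column gives 0.5 × (100/150) × (2.1/4.6)² ≈ 0.07 µL, which your injector may not deliver precisely.

That scaling is only an estimate, so overlay six injections of the strongest extract and compare shoulders, widths and tailing.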